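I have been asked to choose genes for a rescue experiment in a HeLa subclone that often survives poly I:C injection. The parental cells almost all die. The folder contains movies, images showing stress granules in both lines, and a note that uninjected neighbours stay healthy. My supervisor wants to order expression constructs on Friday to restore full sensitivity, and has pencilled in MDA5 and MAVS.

Before ordering, I need to know what makes the parent die. The pencilled list assumes that RNA placed in the cytoplasm is sensed only there, but MDA5 and MAVS are each dispensable for this death in HeLa. Full killing takes PKR plus endosomal signalling through TRIF. PKR cuts off the supply of cFLIP, allowing the TRIF signal to unleash caspase 8. Granules with incomplete death could therefore mean a broken endosomal arm or too much cFLIP. Healthy neighbours exclude neither.

1. My priority is to delete TRIF, PKR and both in each line, with MAVS deletion for comparison, and track injected cells over hours 3 to 24. If TRIF loss makes the parent resemble the subclone but leaves the subclone unchanged, I have a strong lead.

2. I will inject after six hours of 20 µM chloroquine, using 20 mM ammonium chloride in other dishes. G3BP1 and TIAR staining will tell me whether PKR activation survived treatment.

3. I will put 5 µg/ml poly I:C in the medium and look for nuclear IRF-3. I can do this before Friday. Viability would tell me little, since both lines should live.

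4. In PKR-deleted derivatives, I will switch on gyrase B–PKR with 10 nM coumermycin, including higher doses and a kinase-dead version. Adding external poly I:C should push parental survival below the product of the two single-treatment survivals, provided TRIF is present. The subclone may lack that extra drop.

5. I will blot both cFLIP isoforms and cleaved caspase 8, ask whether cFLIP knockdown sensitises each line to external RNA, and check that extra cFLIP partly protects doubly stimulated parental cells.

My provisional order is TLR3, TRIF and cFLIP knockdown reagents. TLR3's role is only inferred, so I will also delete it in the parent before trusting a rescue.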